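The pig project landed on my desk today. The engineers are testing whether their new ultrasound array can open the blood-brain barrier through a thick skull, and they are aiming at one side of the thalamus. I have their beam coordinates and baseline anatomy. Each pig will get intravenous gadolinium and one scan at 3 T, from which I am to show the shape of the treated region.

Gadolinium will be in both blood and tissue, and I only want the tissue. Dropping MPRAGE, whose gray-white contrast can mask weak patches, gets me halfway, since FLASH would still light up vessels. I will therefore draw my borders on T1-SPACE (3D variable-flip-angle turbo spin echo, TR 700 ms, TE roughly 6.4 ms), where flow loses signal and stationary leakage stays bright. The macaque evidence is thin and findings elsewhere disagree, so my first pig gets a gradient echo scan too, letting me check which separates patches from vessels better.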